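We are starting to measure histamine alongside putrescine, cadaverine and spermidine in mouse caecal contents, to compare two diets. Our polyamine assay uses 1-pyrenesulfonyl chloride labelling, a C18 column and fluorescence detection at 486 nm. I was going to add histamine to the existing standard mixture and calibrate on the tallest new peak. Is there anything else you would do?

Give histamine its own injections first. It does produce pyrene excimer fluorescence, but can spread over three distant peaks with identical doubly labelled mass, whereas your linear amines each give one. Picking the tallest wastes signal and skews results whenever its share changes.

Across the whole gradient, mark every peak that is absent from the reagent blank and increases with histamine concentration. Evidence for this pattern is sparse, so your count may differ. Watch for one closely following cadaverine, which it can inflate, and separate them to a resolution of 1.5 or better. Then use the combined histamine area for both calibrants and caecal extracts.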